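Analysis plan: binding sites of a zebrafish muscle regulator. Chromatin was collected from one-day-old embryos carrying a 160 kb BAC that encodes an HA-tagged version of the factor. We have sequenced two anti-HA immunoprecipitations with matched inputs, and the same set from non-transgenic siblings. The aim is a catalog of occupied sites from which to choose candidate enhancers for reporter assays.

The siblings lack 160 kb of extra genomic DNA as well as the tag. Reads from that DNA will map to the BAC's source locus, where added dosage can turn weak background into reproducible calls that survive both controls and form a sizable share of the catalog.

1. We will define the interval by aligning the clone's end sequences.
2. We will call peaks by comparing ChIP/input ratios between genotypes. Ratios should cancel dosage, but this remedy is unproven, so we will check the interval's count against equally long flanks and against total peaks × clone length / mappable genome size.
3. All peaks in the interval will be withheld by default, regardless of score or replicate agreement.
4. We will discover the motif using outside peaks only.
5. A withheld peak will return only with independent support, such as a strong motif at a distinct summit, where matches are uncommon in random local windows of equal width.

We will publish the coordinates and all withheld and reinstated peaks. Unsupported peaks, some possibly real, will remain unresolved and will not enter reporter assays.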